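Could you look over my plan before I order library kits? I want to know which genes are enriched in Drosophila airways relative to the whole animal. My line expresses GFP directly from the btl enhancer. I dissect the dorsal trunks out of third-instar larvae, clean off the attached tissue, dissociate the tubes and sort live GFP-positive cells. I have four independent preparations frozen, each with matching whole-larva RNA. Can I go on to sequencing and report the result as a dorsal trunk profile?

Yes, go ahead. Sorting on btl causes trouble when the input is whole embryos, because the reporter also lights up midline, amnioserosa, lateral ectoderm and endoderm, and all of them get collected. You start from cleaned dorsal trunks, so dissection has already established the tissue, and other labelled organs never reach the sorter. Prepare sorted and whole-larva libraries together with the same protocol, check their quality, and test for differential expression with preparation as a pairing factor. You can report the enriched genes as dorsal trunk enriched.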